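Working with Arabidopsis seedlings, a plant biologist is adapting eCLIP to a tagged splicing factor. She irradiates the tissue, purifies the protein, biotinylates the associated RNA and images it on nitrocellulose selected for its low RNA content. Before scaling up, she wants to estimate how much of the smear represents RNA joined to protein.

After local background subtraction, irradiated signal is T = C + B, where C represents complexes and B represents uncrosslinked RNA left on the membrane. Equal unirradiated tissue, processed alongside, gives approximately B. Measuring identical excision regions at one unsaturated exposure therefore gives C/T ≈ 1 − B/T.

Reading T alone assumes B is zero. Yet B/T is often near a tenth, occasionally double that or more, and may differ in plants. Repeat on another product, since purer membranes can retain more. Enrichment over input generally survives this background, which sequencing from both products can check.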